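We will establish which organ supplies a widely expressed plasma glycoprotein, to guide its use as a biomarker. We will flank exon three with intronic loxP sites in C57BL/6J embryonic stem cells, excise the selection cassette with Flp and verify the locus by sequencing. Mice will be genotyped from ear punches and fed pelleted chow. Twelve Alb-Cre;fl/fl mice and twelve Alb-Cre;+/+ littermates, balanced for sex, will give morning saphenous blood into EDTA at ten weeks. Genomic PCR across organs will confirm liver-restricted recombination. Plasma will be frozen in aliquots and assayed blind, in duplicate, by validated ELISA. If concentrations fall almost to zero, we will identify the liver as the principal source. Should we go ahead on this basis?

The inference depends on the floxed gene working normally wherever Cre is absent, so I am checking whether anything here demonstrates that. Intronic loxP sites are usually harmless, and removing the selection cassette eliminates the commonest cause of interference. Still, a loxP site or residual FRT sequence can disrupt a splicing signal or intronic enhancer. Sequencing confirms the construction without showing normal expression.

That matters because the two groups differ both in liver deletion and in carrying the engineered allele throughout the body. If the allele were severely impaired before recombination, plasma concentrations could approach zero whichever organ supplied the protein. Genomic PCR would still show perfectly liver-restricted recombination. For a widely expressed protein, another source is a credible alternative, and the Alb-Cre;+/+ controls cannot exclude it.

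Other concerns seem weaker. Cre itself might affect hepatocytes, but both groups carry it. Alb-Cre deletion is incomplete in newborns but should be extensive by ten weeks, and incomplete deletion would shrink the fall. Removing exon three might leave a shortened protein that the ELISA misses, but if that happened only in liver, losing the signal would still point to liver as the source. Morning sampling, balanced sexes and identical plasma handling leave little room for collection effects to explain near-total loss.

I would go ahead with one addition: measure plasma from Cre-negative fl/fl littermates alongside the planned groups. If their concentrations resemble those of Alb-Cre;+/+ mice, a fall almost to zero in Alb-Cre;fl/fl mice would make me confident that liver is the principal source in healthy mice. A severely impaired allele is fairly unlikely, but it would produce exactly the anticipated result, so omitting this group risks assigning the protein to the wrong organ.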